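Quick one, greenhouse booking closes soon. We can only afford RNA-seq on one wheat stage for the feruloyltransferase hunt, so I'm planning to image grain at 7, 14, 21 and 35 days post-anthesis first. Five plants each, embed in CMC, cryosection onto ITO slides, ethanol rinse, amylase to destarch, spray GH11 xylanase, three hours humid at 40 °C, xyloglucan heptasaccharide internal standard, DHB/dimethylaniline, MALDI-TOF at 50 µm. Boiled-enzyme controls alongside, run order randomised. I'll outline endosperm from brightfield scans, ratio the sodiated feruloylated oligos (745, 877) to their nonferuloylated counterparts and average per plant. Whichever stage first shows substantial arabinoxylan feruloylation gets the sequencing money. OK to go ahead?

The choice of stage rests on what produces the peaks at m/z 745 and 877. Sodiated oligosaccharides of four and five pentoses appear at 569 and 701, and a feruloyl group adds 176.05, so the assignments fit. However, attachment of the sodium salt of DHB adds 176.01. An ordinary oligosaccharide carrying this matrix adduct would lie only about 0.04 Da from its feruloylated counterpart, which routine TOF imaging of tissue is unlikely to resolve.

Endosperm with no feruloylation could therefore give both peaks. Boiled xylanase would not expose the problem, because it releases no oligosaccharides, so real products and adducts disappear together. Dividing by the parent peaks would not help either, since the ratio could track adduct formation as salts and matrix crystallisation change during grain development.

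Acetylation offers a second route to the same signals. Monoacetylated chains of five and six pentoses appear at 743 and 875, and their isotope peaks two units higher, roughly a tenth as intense, overlap the targets. This could matter in young grain if acetylated fragments are plentiful and ferulate is scarce.

Other concerns are weaker. Residual starch fragments fall at different masses, including 689 and 851. Ethanol should remove free phenolics while leaving wall esters intact. Aleurone is rich in ferulate, but brightfield outlines at this pixel size should allow it to be largely distinguished from starchy endosperm.

The mass overlaps are certain, although their size here is unknown, and they create a real risk of sequencing the wrong stage. Book the greenhouse, but make the sequencing depend on two checks. First, apply nonferuloylated pentose standards to boiled-enzyme sections from each stage to measure the false ratio. Second, confirm 745 and 877 at the candidate stage by LC-MS/MS of an adjacent-section digest, which avoids DHB and separates the acetylated species.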